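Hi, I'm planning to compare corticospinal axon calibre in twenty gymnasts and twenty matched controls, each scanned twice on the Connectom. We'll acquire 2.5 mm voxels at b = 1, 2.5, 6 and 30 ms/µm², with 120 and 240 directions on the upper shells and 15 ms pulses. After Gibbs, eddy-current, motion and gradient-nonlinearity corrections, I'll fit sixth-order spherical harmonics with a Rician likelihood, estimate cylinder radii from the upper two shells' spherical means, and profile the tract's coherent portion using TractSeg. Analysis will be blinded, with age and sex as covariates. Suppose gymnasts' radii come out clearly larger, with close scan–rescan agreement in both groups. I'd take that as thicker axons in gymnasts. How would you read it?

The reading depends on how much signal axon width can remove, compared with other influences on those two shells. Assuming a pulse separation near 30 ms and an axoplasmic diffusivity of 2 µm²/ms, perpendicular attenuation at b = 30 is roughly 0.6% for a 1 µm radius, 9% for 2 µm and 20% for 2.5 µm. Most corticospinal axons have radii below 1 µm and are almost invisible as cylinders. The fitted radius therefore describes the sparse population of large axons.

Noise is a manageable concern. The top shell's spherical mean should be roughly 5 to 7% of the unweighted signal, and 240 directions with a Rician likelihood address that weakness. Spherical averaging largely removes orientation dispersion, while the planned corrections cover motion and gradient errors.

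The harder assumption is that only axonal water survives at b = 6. Extracellular water should be largely suppressed, but water confined in glial somas and processes can persist. With such small axonal attenuation, a modest glial difference between groups could shift the radius, and it would reproduce on rescanning. Two means fitted with two unknowns cannot reveal it.

What else does the cylinder model predict that these data could contradict? The same perpendicular attenuation multiplies every harmonic order. The second-order norm, or spherical variance, must therefore yield the same radius as the mean once its dependence on b and parallel diffusivity is allowed for. Another compartment would generally contribute unequally to the two and pull them apart. The dense sampling and coherent fibres make this test feasible. The variance is not free of glia, however, since it cancels round somas but can retain signal from unevenly oriented processes.

The axonal reading should wait for a paired comparison of mean and variance radii from b = 6 and 30, using segment-averaged signals and sweeping parallel diffusivity over about 2.0 to 2.6 µm²/ms. Agreement near the scan–rescan level, with the group difference in both, would make thicker axons credible though unproven. A persistent offset beyond noise would mean reporting both as effective MR radii, without assigning the difference to axons.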